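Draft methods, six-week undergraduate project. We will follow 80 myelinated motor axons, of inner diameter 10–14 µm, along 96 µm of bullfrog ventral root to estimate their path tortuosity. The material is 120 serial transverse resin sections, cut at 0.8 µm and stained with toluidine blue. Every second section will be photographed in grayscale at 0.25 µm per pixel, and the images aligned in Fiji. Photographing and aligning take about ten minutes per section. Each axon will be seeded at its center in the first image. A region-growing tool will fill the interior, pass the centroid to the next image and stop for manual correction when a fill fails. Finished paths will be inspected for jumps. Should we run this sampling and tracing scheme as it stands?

The main tracing risk in skipping sections is that a centroid lands in a neighboring axon. Images will be 1.6 µm apart, against an inner radius of 5 to 7 µm. An axon would have to run more than 70 degrees off the cutting axis for the seed even to leave its own interior, which is implausible in a transversely cut root. That ignores misalignment, but an assumed 20 degree tilt moves the center only 0.6 µm, leaving over 17 pixels of margin. Photographing every section would double ten hours of work without a useful gain.

The fills should also behave. Each interior is 40 to 56 pixels wide and bounded by dark myelin, so grayscale is adequate. Nodes interrupt that boundary, but with typical internodes of 1 to 2 mm, only about four to eight should occur in the whole sample. Manual correction and the inspection for jumps cover these, along with occasional folds. Even if a tenth of the 4,800 fills needed a minute each, correction would take eight hours, well within six weeks.

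Small position errors matter more to the tortuosity itself, because jitter adds length. An assumed independent error of one pixel per axis in each image would lengthen a straight path by nearly 5%, whereas a real course wandering at 10 degrees adds only 1.5%. The actual error is unknown, but denser sampling would worsen its effect. Over 8 µm intervals, the same jitter adds only about 0.2%, and axons this thick are unlikely to bend much within less than their own diameter. This risk can therefore be handled in the calculation, using the same images.

The sampling and tracing scheme should be run as it stands, and confidence that it will follow the axons is high. When computing tortuosity, smooth the finished coordinates over a fixed, reported window of about 8 µm.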